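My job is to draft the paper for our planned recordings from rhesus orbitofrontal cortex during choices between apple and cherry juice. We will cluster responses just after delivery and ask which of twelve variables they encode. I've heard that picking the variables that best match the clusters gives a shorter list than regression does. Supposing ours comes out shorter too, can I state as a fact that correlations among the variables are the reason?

No, I can't. I can say that in this preparation, maximising adjusted mutual information (AMI) selects about half as many variables as regression, and different ones, though the methods agree when given regression's count. Correlations may hide clusters, but so may session variation or AMI's penalty on extra variables. Fewer variables might also really dominate this window. The methods differ in pooling, stopping rules and possibly window, and the true count is unknown.

So what do I need to do?

1. I'll average task-related responses by trial type in one window, pooling sessions with identical trial types and similar relative values, splitting bimodal groups and dropping outliers.
2. I'll centre responses and variables, scale them to unit length, and mirror the responses to allow either sign.
3. Spherical k-means across cluster counts gives partitions U. Their silhouettes should beat those of responses shuffled within pool and trial type.
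4. For each subset, assignment to the nearest signed variable by cosine similarity gives V. I'll note variables forced to enter together.
5. I'll compute AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), with MI the mutual information, E[MI] its chance expectation and H entropy, and average over pools by size.
6. I'll inspect the full grid, ignore two-cluster peaks as likely mirroring artefacts, and jackknife over pools.
7. Regression on the same responses, adding variables while each explains at least another 5% of them, supplies my working count.

Any claim resting on the count first needs both methods run on simulated responses with planted variables and our trial types, correlations, noise and session variability. Undercounting by AMI would send me to regression's count first. Recovery would make a low peak worth taking seriously and comparing with regression in one window.

I'll report the best subset at every size alongside the peak, and offer correlation only as one possible explanation.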